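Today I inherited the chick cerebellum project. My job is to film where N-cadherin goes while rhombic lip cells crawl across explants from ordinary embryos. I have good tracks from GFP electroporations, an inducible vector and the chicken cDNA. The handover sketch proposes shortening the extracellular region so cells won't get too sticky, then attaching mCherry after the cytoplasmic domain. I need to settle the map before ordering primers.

I see why keeping the tail appeals, since it looks necessary for correct localization. But a cadherin that cannot adhere and can still bind catenins resembles a dominant negative. I could end up filming nicely polarized cells that never leave. Reverting to full length won't help, as that can also block migration when overexpressed.

So the tail goes too. My map will read signal peptide, prodomain, EC1, EC5, transmembrane segment, the short charged stretch, mCherry. With EC2–EC4 and the tail gone, I am relying on sideways association with the embryo's own N-cadherin to position it.

That choice rests on sparse work in one fish cell type, and the danger of retaining the tail on this particular deletion is inferred. I'll therefore score departure, chains, speed and direction in my brightest cells against unlabeled neighbors, with a dominant negative showing what failure looks like. I also need colocalization and co-immunoprecipitation with full-length N-cadherin-GFP, plus a membrane stain to distinguish Golgi signal.

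If those pass, I'll measure each longitudinal third's share of total fluorescence, keeping pauses and extensions apart.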